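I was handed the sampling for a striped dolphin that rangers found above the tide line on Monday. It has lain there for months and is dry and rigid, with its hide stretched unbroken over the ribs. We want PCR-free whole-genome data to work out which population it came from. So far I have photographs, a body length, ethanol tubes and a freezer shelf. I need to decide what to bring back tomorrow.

DNA concentration says almost nothing about fragment length. This mummy's skin will probably give more and purer DNA, but it has taken the sun and weather, so sheltered muscle may hold longer fragments. My libraries need that length.

I will cut deep back muscle below and behind the dorsal fin, bag it, and freeze it at −20 °C without ethanol. Its yield can be low, so I will take enough for several extractions. Results differ between labs, so I will also put skin in ethanol and compare both extracts by electrophoresis before choosing.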